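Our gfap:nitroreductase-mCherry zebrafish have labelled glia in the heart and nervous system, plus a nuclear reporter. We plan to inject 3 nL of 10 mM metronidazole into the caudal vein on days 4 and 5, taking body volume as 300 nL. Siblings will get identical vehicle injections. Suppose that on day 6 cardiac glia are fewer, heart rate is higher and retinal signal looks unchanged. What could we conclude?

Best answer: Most readers will ask about needle injury, but your vehicle siblings get the same wounds, so that alone couldn't explain the difference.

More interesting is that your dose enters just upstream of its target. Whatever lies first along a flow can meet a substance at much higher strength than places reached after mixing. An average over the whole system hides that difference.

Your average is 0.1 mM, far below a usual bath. Someone will therefore argue that the drug couldn't have killed anything, and someone else that, since it enters nervous tissue, it must have killed there too. Either could talk you out of a real result. The caudal vein drains to the heart, which probably gets a concentrated pulse, while the retina may receive too little to matter.

You could conclude that injection depleted cardiac glia without detectably depleting the retina. This route can provide selectivity that gfap lacks. To claim sparing, calculate each organ's loss as 1 − treated mean / vehicle mean after background subtraction, and check that the retinal confidence interval excludes a loss you would care about. Expect that to take more than the eight or so larvae per group needed for the heart, and inspect the brain directly. Before attributing the faster beat to cardiac glia, remove the same cells by laser, with a separate control, and see whether the rate rises again.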